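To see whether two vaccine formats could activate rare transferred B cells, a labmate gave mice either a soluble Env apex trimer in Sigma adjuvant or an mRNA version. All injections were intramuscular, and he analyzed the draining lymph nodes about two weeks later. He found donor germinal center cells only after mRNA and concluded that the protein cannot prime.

This could be a false negative caused by giving both formats the same way. Such a protein preparation can fail in muscle and still prime from the peritoneal cavity. He should give the same dose intraperitoneally and measure epitope-specific donor cells among splenic germinal center B cells on days 8 and 13, keeping intramuscular protein as an additional control. Support for the effect comes from a single trimer and adjuvant in mice, but running the two protein groups side by side will reveal whether it explains his result.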